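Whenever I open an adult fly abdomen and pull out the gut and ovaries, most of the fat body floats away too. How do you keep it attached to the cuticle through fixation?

Fix the opened abdomen before you pull anything out. Adult fat body is a fragile sheet, loosely attached to the cuticle and tied to the organs by tracheae, so pulling on fresh gut and ovaries drags it along. Fixation firms it enough for most of it to stay behind.

Dip the anaesthetised fly in 70% ethanol for a few seconds to wet the cuticle, rinse in PBS, and pin it ventral side up through the thorax on a Sylgard dish. Under PBS, snip off the abdominal tip to free the hindgut and oviduct, then cut along the ventral midline with spring scissors, keeping the blades shallow. Spread the flaps with four 0.1 mm minutien pins. This spares the dorsal fat body, which gives the best sheets.

Replace the buffer with 4% formaldehyde in PBS for 20 minutes at room temperature, then rinse. Cut the gut at the thoracic end and lift out the organs one at a time, snipping any tracheae that pull tight. Fix for another ten minutes to reach the tissue that was covered. If large ovaries prevent you from spreading the flaps, ease just those out by the oviduct beforehand.

Washing is the other place you lose tissue. Keep the preparations pinned or in a glass well, add solutions down the side, and never drain them completely, because the meniscus strips off fat. Avoid rotating tubes, and leave out detergent until fixation is finished. For antibodies, 0.1% Triton is usually enough, while lipid droplet dyes need none.

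For larger numbers, you can skip the pins: cut off the tip, slit the ventral cuticle, fix for 30 minutes and clean out afterwards. The cuticle stays curled, but it is much faster. Either way, keep the thorax as a handle until the end, then mount with the fat facing the coverslip, using a spacer. Practise on well-fed flies about five days old, since newly eclosed adults contain loose larval fat cells that float away whatever you do.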